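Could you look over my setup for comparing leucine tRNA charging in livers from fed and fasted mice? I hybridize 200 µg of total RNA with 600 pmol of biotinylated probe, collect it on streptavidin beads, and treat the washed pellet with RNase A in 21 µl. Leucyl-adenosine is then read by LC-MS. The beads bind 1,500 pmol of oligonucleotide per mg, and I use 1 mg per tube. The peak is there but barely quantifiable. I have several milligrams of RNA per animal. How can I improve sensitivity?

Begin by halving your beads. A sensible starting mass is 1.25 times the probe amount divided by the binding capacity, so your 600 pmol calls for 0.5 mg. The second half milligram looks like harmless insurance, yet it adds little capture and may be costing you more than half your peak. A crowded pellet probably digests less efficiently, though it might also retain product.

That effect has not been mapped across bead types or tRNAs, so confirm it with RNA from one liver. Prepare three tubes each at 0.25, 0.5 and 1 mg. Spike a fixed aliquot of each supernatant with internal standard, divide the combined 2′ and 3′ peak areas by the standard's area, and multiply by total supernatant volume over aliquot volume. Keep the smallest pellet that comes close to the best result.

If you still need sensitivity, go to 400 µg of RNA, which is a better bet than extra probe. Expect a useful gain, though perhaps less than double. Then use the same RNA input and bead mass for every mouse, or recovery differences could pass for an effect of fasting.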